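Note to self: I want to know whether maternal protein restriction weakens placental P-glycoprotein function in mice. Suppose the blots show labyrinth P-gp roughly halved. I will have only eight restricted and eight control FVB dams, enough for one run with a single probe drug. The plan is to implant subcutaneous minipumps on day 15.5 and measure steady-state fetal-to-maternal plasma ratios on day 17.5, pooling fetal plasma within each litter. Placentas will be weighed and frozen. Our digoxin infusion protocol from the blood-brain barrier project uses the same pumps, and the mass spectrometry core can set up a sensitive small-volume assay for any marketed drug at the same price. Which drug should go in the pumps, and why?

With eight litters per group and one run, the probe must turn a halving of P-gp into the largest possible difference. At steady state, the unbound fetal-to-maternal ratio is roughly passive transfer divided by the sum of passive transfer and active efflux.

Try a weakly transported drug first. If efflux merely equals passive transfer, halving it moves the ratio from one half to two thirds, a rise of a third. If efflux is ten times passive transfer, the ratio moves from one eleventh to one sixth, a rise of over eighty percent. Beyond that, the gain levels off towards a doubling while fetal concentrations keep falling.

Where does digoxin sit? Its strong exclusion from brain need not carry over to the leakier placenta, and it crosses well enough to treat fetal arrhythmias. I would place it near the weak end, where litter variation could hide the effect. Paclitaxel, a bulky and avidly transported substrate, should sit much nearer the plateau. Since any assay costs the same, digoxin's main remaining advantages are convenience and low protein binding.

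Next consider dose. A high paclitaxel dose could damage the placenta and saturate transport, whereas lowering it should leave the ratio stable until detection fails. Your sensitive assay makes that low range plausible. A few hours of infusion would leave the fetus lagging, but two days should suffice given rapid clearance in mice. Pooling loses little, because the dam is your experimental unit. Poor solubility and heavy protein binding remain real concerns, especially as diet could alter plasma proteins.

I would put paclitaxel in the pumps, at the lowest dose comfortably measurable in fetal plasma. Beforehand, confirm steady pump delivery at body temperature in a vehicle free of P-gp-inhibiting surfactants such as Cremophor. At harvest, measure maternal and fetal unbound fractions so that altered binding cannot pass for weakened transport. I am fairly confident that paclitaxel will separate the groups better than digoxin, though less sure that half the protein means half the activity.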